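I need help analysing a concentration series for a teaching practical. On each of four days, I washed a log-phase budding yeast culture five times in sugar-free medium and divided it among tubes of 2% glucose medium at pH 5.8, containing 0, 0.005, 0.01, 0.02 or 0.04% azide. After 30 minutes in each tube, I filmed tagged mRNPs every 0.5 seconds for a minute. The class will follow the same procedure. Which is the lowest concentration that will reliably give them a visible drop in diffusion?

Compare each concentration with the azide-free tube from the same day, and read your answer from an ordinary dose-response plot. That pairing removes much of the variation between cultures.

Concentration is a poor guide when some cells get azide directly in their growth medium and others get it after a sugar-free wash. Direct addition slows particles considerably more, possibly through a larger fall in cytosolic pH. All your tubes came from the same washed suspension each day, and the class will prepare theirs the same way, so delivery cannot distort this comparison.

1. Detect and link particles with the same settings in every movie. Inspect some tracks by eye, especially in the azide-free samples, where faster particles are easier to lose.
2. For each tube, calculate the ensemble mean square displacement at lags of one to ten frames, which covers 0.5 to 5 seconds.
3. Fit a straight line and use its slope as the effective diffusion coefficient, K.
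4. Calculate slowing as 1 − K(treated)/K(untreated), using that day's azide-free tube as the untreated value.
5. Plot slowing against concentration, showing all four days along with the mean and its confidence interval. The cultures are your replicates, since tracks from one tube share a preparation.
6. Decide how large a drop the students need, given the scatter and the number of cells they will have time to film. Choose the lowest concentration that clears that level on all four days. If none does, extend the series using the same procedure.
7. Write the washes, medium pH, concentration and 30-minute wait into the handout, and describe the outcome as slowing caused by azide under those conditions.

The movies you already have are suitable for this choice, and you can begin the analysis without adding a second delivery protocol.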